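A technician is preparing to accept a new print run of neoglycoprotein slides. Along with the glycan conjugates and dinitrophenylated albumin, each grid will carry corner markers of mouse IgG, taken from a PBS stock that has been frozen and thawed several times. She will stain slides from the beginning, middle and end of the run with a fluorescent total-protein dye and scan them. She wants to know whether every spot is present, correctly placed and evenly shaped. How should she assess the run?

The usual approach is to stain sample slides and inspect the spots, and its flaw is that it reveals only deposited protein and says nothing about binding. For a question about printing, however, deposited protein is exactly what is needed.

The history of an IgG stock matters when its binding to the array is being interpreted. An antibody frozen in plain PBS can then give false, selective-looking signals that rise with successive thaws, even if analytical size exclusion looks normal. Such experiments call for 0.2 M trehalose or 1% bovine serum albumin before freezing, and for attention to artifact-prone spots. Here the IgG is only a printed landmark, and all the fluorescence comes from a protein dye. No antibody is being asked to recognize a glycan. A bright dinitrophenylated albumin spot simply means that the conjugate was deposited.

The assessment therefore proceeds in the ordinary way.

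1. Stain the selected slides according to the dye's instructions, before applying any protein blocker, which would itself take up stain. Wash and dry them identically.
2. Scan them at the same settings, keeping the brightest spots below saturation.
3. Align the print map using the corner markers, and record missing, merged or displaced spots.
4. Measure each spot's diameter and background-subtracted intensity, noting rings and smears.
5. For each printed material, calculate the coefficient of variation as 100 times the standard deviation of its replicates divided by their mean. Compare like with like, since different conjugates can take up different amounts of dye.
6. Compare early, middle and late slides for drift, and trace recurring faults to the responsible pin or source well.

The technician should use the marker stock as it is. If spot presence, position and uniformity meet the laboratory's usual limits, she should accept the print run.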